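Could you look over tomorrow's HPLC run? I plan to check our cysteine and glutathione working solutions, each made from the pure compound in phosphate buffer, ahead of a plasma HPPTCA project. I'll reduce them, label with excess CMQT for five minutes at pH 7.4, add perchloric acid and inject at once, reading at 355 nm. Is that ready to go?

Your vials will still contain active label when you inject, which raises the question of whether the reaction has finished. If any substrate is slow to react, product keeps accumulating and an early reading falls short. That happens with HPPTCA, whose sulfur is tied up in a ring. Leftover CMQT labels it over about five hours after acidification, probably as the ring opens.

But this requires a reserve of slowly released sulfur, and your solutions have none. They contain no HPPTCA, and no pyridoxal phosphate to form it from cysteine. Free thiols are labelled within minutes at pH 7.4.

So run it as written: label for five minutes, acidify and inject. The five-hour hold at room temperature belongs to your later samples and calibrators, when you measure HPPTCA itself.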